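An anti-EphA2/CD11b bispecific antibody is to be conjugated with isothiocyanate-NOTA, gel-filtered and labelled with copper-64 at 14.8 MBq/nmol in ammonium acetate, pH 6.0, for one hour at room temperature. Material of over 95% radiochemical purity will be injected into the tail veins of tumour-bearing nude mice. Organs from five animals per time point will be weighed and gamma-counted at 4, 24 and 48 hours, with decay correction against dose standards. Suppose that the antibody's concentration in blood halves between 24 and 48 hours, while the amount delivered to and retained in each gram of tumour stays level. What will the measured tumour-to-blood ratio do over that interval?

A gamma counter measures copper-64 wherever it is, so the ratio describes the antibody only if the label stays attached. To change the answer, released label would have to make up a substantial share of the blood or tumour counts between 24 and 48 hours.

That is unlikely with this chemistry. NOTA holds copper well in vivo, and the thiourea linkage is adequately stable over two days. The small amount that does escape also tends to leave the circulation. Detached copper-NOTA is rapidly excreted by the kidneys, while free copper is taken up largely by the liver, with only some returning on ceruloplasmin. The same clearance removes most of the initial impurity, which is under 5%, well before 24 hours. As a rough illustration, even if 5% of the 24-hour blood counts came from released label that persisted unchanged, the blood signal would fall to 52.5% instead of 50%. The ratio would then rise 1.9-fold, a difference from twofold that five mice per group would not resolve.

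Physical decay does not affect the ratio either. It acts equally on tumour and blood and is corrected against the standards, and the roughly 7% of activity remaining at 48 hours should be ample for gamma counting.

The measured tumour-to-blood ratio will therefore approximately double. Tumour uptake in percent injected dose per gram stays level while the blood value halves, so the improved contrast comes from blood clearance.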